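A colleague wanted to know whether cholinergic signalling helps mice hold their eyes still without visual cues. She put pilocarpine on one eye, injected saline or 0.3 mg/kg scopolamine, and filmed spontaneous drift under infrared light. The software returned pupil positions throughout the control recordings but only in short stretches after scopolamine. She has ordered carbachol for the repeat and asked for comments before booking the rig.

Carbachol is unlikely to rescue these recordings. Check the video for an oversized pupil: scopolamine blocks the sphincter's muscarinic receptors, and carbachol needs them just as pilocarpine does. The more useful target is the adrenergic drive pulling the pupil open.

She should keep pilocarpine and add Combigan, which contains 0.2% brimonidine and 0.5% timolol. Brimonidine is an alpha-2 agonist that curbs noradrenaline release onto the dilator. Every mouse needs both products at every session, including controls, so that eye treatment cannot explain a difference in drift.

Dosing has not been validated, and the benefit is known only from experience. She can test it under scopolamine in darkness by applying 1–2 μL of Combigan when she injects, then 1–2 μL of 1–2% pilocarpine after five minutes, blotting each. Filming begins about 15 minutes later, using the least that keeps the pupil trackable.

She should also log pupil diameter for calibration and monitor temperature and alertness. Brimonidine-induced drowsiness could itself alter drift, which she can check by comparing the combination with pilocarpine alone in saline-injected animals.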